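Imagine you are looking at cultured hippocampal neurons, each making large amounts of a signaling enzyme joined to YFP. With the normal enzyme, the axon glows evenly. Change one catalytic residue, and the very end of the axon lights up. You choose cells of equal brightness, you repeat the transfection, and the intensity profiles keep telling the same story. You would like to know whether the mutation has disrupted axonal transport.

Now, you will tell me that YFP cancels out, since both proteins carry it. But suppose it becomes sticky only when crowded, and suppose the working enzyme keeps its own numbers low at the ending. Then only the mutant gets stuck. Equally bright cells can hide very different local concentrations, and another transfection just repeats the tag. That explanation remains a proposal, and we don't know how common the problem is, so you test it.

Check whether your YFP is monomeric. Then, and this matters most, put an unrelated monomer such as mCherry on both enzymes. Leave promoter, linker and position alone. Verify that the red wild type works, and express all four comparably.

Subtract background from the mean tip and shaft intensities, and divide tip by shaft. One means no enrichment. Does the mutant stand out in both colors, beyond the variation between cultures? Then bring in a transport marker and study mechanism. Only in yellow? Treat it as a likely artifact, and let a small epitope tag arbitrate, because red proteins can misbehave too.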